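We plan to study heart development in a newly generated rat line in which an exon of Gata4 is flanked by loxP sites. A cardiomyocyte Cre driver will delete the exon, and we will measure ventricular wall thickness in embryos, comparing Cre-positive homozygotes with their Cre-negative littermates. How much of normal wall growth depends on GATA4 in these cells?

Both groups carry the engineered allele, so their difference equals the total loss from wild type minus whatever floxing already cost. That second term can be large. In at least one mouse colony, Atf4 floxed homozygotes (MGI:4360510) lack detectable ATF4 induction in injured sensory ganglia without Cre. For your rats it is unknown, so measure it. Blot GATA4 in embryonic hearts from about three Cre-negative homozygotes and three wild-type littermates, requiring clear wild-type bands. If they match, confirm loss after Cre and proceed. If homozygotes fall short, keep wild-type controls and switch to knockdown or a validated allele.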